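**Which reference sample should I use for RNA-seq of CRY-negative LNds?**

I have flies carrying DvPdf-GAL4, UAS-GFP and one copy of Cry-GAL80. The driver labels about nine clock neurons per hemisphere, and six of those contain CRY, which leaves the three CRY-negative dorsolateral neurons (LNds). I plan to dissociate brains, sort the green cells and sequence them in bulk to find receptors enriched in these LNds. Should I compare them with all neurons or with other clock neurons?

Fix the sort first, because your pool will probably be full of PDF neurons. GAL80 works by binding GAL4, and a strongly driven cell can stay green despite containing CRY. With your pairing, expect to lose only the fifth small ventrolateral neuron (s-LNv) and the CRY-positive LNd. The four PDF-positive s-LNvs stay labelled, so their receptors would pass for LNd receptors against either reference.

1. Stain your exact genotype for GFP, PDF and PER beside siblings without GAL80. Use CRY staining to distinguish the LNds, since retention in the CRY-negative ones is less firmly documented.
2. Score fibres as well as cell bodies. GFP in the PDF-positive dorsal projection shows that s-LNvs remain.
3. Add Pdf-GAL80, which does block this driver in PDF neurons, or try a second Cry-GAL80 copy.
4. Image the new genotype before sorting, and later check the libraries for abundant Pdf transcripts.

Then use other clock neurons as the reference if you want receptors that distinguish LNds within the circuit. Label any samples already collected as mixed.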